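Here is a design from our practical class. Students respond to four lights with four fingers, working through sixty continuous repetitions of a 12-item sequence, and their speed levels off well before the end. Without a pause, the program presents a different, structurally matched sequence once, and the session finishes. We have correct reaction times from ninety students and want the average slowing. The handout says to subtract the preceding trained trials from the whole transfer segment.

That subtraction is fine. Pooling understates disruption when the new sequence keeps repeating, because people start adapting within two or three passes, and when readjustment to the original inflates the baseline. Our students meet the new order just once and then stop. There are no later repetitions to dilute the cost and no return trials in the baseline. So take each student's median correct transfer time, subtract their median over the final trained cycles, and report the class mean with its confidence interval.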